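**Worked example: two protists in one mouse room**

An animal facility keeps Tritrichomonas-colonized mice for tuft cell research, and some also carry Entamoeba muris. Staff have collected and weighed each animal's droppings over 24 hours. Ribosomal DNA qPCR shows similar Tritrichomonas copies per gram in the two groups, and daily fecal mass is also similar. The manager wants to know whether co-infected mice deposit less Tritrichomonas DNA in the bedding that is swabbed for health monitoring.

The right specimen depends on the quantity sought. When the aim is to explain an ileal tuft cell response, cecal contents are needed, because cecal burden tracks that response and can decline while fecal copies stay level. Here the manager is asking about shedding itself, which droppings measure directly. Multiply each mouse's copies per gram by its daily fecal mass, compare the groups on a log scale with allowance for shared cages, and report the ratio with its confidence interval. The ordinary reading stands: these data give no sign that co-infected mice shed less.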